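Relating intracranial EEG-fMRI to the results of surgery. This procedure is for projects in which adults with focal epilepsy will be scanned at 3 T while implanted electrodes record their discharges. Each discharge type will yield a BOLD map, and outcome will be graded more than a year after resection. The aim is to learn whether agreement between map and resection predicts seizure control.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the two highest cluster peaks, retain maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1, because failure predictions are unreliable without screening.
2. Coregister the cavity and inspect every cluster. A map is fully concordant if its strongest peak is inside, and partially concordant if that peak is outside but within 2 cm and its cluster overlaps. It is partially discordant if only a weaker cluster is resected, and fully discordant if none is.
3. Above all, keep the discordant categories apart. Full discordance predicts poor outcome, while partial discordance often accompanies good outcome, so merging them creates false warnings.
4. Tabulate both discordant categories locally, once per patient and with resection size, because the pattern varies among laboratories. Withhold failure predictions if fully discordant cases are scarce or often do well.
5. Apply Fisher's exact test to the two full categories, using Engel I–II versus III–IV. Report each partial category as indeterminate, accepting that about 40% of retained maps get no prediction.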